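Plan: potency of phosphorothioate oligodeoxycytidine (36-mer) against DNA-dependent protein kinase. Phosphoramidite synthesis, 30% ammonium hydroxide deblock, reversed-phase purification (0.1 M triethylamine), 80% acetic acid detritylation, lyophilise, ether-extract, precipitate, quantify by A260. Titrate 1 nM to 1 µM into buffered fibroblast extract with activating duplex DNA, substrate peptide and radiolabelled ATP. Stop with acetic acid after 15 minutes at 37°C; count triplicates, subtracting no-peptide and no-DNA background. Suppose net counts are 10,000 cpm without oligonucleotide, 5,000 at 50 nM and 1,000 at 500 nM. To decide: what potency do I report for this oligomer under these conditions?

With both backgrounds subtracted, the counts represent DNA-dependent phosphorylation of the peptide. Activity is 50% of control at 50 nM and 10% at 500 nM. A simple inhibition curve with its midpoint at 50 nM predicts 1/(1 + 10), or about 9%, remaining at 500 nM, so the two points agree.

Could something carried over from synthesis be the inhibitor? The candidates are ammonia, triethylamine, acetic acid and protecting-group products. The first three are largely lost on lyophilisation, ether removes the trityl alcohol, and chromatography and precipitation remove other small molecules. Whatever remains is then diluted along with the oligomer. Even if all 35 backbone charges kept a triethylammonium counterion, 50 nM oligomer would bring in only about 2 µM. That is far too little to shift the pH or ionic strength of a buffered extract, and such simple salts would generally need to reach millimolar levels to disturb an enzyme. Carry-over cannot reasonably account for the loss of half the activity, and the inhibition can be assigned to the oligomer.

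Fit the full titration to obtain a confidence interval, and state the extract, activating DNA and ATP concentrations alongside the value, since an IC50 belongs to its assay conditions.

Report an IC50 of about 50 nM for the phosphorothioate 36-mer against DNA-dependent protein kinase in fibroblast extract (15 minutes, 37°C), with 90% inhibition at 500 nM.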